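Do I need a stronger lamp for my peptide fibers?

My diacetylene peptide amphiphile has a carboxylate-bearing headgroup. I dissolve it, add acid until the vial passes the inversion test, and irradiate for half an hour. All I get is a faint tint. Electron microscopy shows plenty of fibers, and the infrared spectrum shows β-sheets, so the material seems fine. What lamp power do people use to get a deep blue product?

Before buying anything, leave out the gelation step. Fibers and β-sheets show that the molecules have assembled, but the diacetylenes apparently need a more specific geometry to link up. Neutralizing the carboxylates can give you an excellent gel with poor reactivity, and extra light may not fix that.

Make a fresh solution of roughly 5 mM at pH 7, without adding salt. It will probably pipette easily, which is fine because liquids can contain long fibers too. Put it under your present lamp beside samples at pH 5 and 9. Take spectra at several times between half a minute and an hour, and compare the areas under the curves from 400 to 700 nm. Pick the pH with the largest area and fine-tune from there. For blue, ordered polymer, also look for a high A640/A530 ratio. These measures compare samples without telling you absolute yield.

The case for pH 7 rests on very little molecular variety, so keep the flanking samples. Recheck with any new peptide, salt or lamp.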